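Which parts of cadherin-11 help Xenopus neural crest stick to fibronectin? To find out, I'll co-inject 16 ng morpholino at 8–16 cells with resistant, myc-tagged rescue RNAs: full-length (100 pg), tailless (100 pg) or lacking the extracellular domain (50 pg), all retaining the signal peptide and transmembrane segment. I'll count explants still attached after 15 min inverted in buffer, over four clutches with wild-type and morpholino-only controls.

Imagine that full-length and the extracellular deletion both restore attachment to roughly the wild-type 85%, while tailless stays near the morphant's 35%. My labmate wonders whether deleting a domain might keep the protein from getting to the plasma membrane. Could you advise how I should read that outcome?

Your labmate's concern applies mainly to the construct that fails, since rescue by the extracellular deletion is itself good evidence that enough reaches its site of action. Losing the tail can slow a cadherin's export, but it also removes endocytic signals, and tailless cadherins with an intact signal peptide and transmembrane segment generally do reach the surface. With many hours between injection and assay, against roughly an hour or two for normal delivery, it would take a severe block to explain no rescue at all. That is possible but unlikely, and it would not undo the positive result with the complementary construct.

Unequal dosing is another candidate, but the numbers are reassuring. The extracellular deletion has roughly a third of the full coding length, so 50 pg supplies about one to one and a half times as many transcripts, allowing for untranslated sequence. Tailless at 100 pg supplies slightly more than full-length. The failing construct is therefore not underdosed, and the successful one is not in great excess. Rescue to 85% may be at the assay's ceiling, though, so it need not mean equal adhesive strength.

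I would read the outcome as showing that the membrane-anchored cytoplasmic tail is sufficient to restore attachment and very probably required, while the extracellular domain is dispensable in this assay. That suggests cadherin-11 supports fibronectin adhesion through intracellular partners rather than by binding the substrate itself. Myc staining to confirm tailless protein at the cell periphery would firm up the claim that the tail is required.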